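In Heitman-lineage Σ1278b budding yeast haploids, losing RIM15 function enhances the otherwise weak or undetectable loss of colony wrinkling caused by deleting TPK2 or MGA1. Losing RIM15 alone changes little. Comparing a knockout with a RIM15-defective parent therefore credits one gene with a double mutant's phenotype, even though the control is matched. Judged by eye, the combined loss exceeds the summed single effects, although additive effects crossing a visible threshold could look similar.

The standard MATα parent, MLY40α, carries a premature stop in RIM15 (1216G>T), while its supposedly equivalent partner of the other mating type, MLY41a, is intact. MLY40α looks only subtly less wrinkled, but it shows the enhancement, typically more mildly than a full RIM15 deletion does. The stop is the likely cause, though another background variant could contribute.

Make single knockouts in a parent with verified intact RIM15, such as MLY41a. This removes the interaction, but not other background effects. Match ploidy and mating type too. In this lineage, MATα colonies are less wrinkled than MATa colonies independently of RIM15. Some Σ1278b knockouts reverse that difference.

For existing knockouts:

1. Sequence RIM15 across position 1216 in parent and knockout. If both read G, this allele is not the problem, so keep the parental comparison.
2. If either reads T, compare parent and knockout with and without intact RIM15, within one mating type. Grow them together on yeast extract and peptone agar with 0.5% glucose, and score on day six.
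3. If the defect shrinks with intact RIM15, report an interaction and use the intact-RIM15 result as the single-gene effect. If it is unchanged, the original result stands.

One workable way to separate RIM15 from mating type is to cross a knockout carrying intact RIM15 to a differently marked RIM15 deletion. Dissect tetrads, determine mating types, and identify the deletions by their resistance markers (200 mg/L G418, 300 mg/L hygromycin B).

Whether the interaction extends to other genes, or to invasive growth, biofilm, stress or stationary-phase assays, isn't established, so run the same check on MLY40α derivatives using the relevant assay. Also genotype offspring of the heterozygous diploid MLY61a/α, because half should inherit the stop regardless of mating type. The Sigma2000 diploid G85 lacks it.

Keep the ordinary matched comparison when both strains come directly from MLY41a or G85, when you only want the deletion's effect in MLY40α itself, or when the deletion already abolishes structure with intact RIM15. Otherwise, in this lineage, sequence RIM15 before attributing the phenotype to one gene.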